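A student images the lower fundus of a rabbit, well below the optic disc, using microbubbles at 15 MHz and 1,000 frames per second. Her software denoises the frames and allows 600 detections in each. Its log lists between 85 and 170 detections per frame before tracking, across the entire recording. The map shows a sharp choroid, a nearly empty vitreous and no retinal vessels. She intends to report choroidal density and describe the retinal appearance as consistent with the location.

**1. Could the detection allowance have removed the retinal vessels?**

No. That problem arises when frames fill their allowance and the software discards the weaker candidates. Clutter and noise then probably displace dim bubbles, and a faint layer can disappear even with an allowance above the expected bubble count. In that situation, one reprocesses without the cap before interpreting the gap. Here the busiest frame contains 170 detections against 600 permitted. Nothing was discarded by the cap, and removing it would reproduce the same map.

**2. How should she obtain the choroidal density?**

She can proceed with her ordinary reconstruction. A standard sequence begins with phase correlation registration and singular value filtering over about 800 frames, cut at the first inflection. A temporal high-pass near 50 Hz is added if tissue remains. The standard deviation of vitreous intensity is subtracted throughout, and the two flow directions are separated by temporal frequency sign. Each is localized with a Gaussian point spread function, starting with a 3 × 3 pixel kernel and checking that size against the sampling. Optimal assignment then links the detections, and tracks of at least 10 consecutive frames are kept.

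Her clear vitreous suggests that false localizations are already well controlled. She can outline the choroid and report the fraction of that area occupied by reconstructed vessels.

**3. Is her reading of the retina reasonable?**

Yes. Rabbit retinal vessels run in a horizontal band extending from the optic disc, and her plane lies well below it. She can write that no retinal vessels were reconstructed with these settings, as expected at this location. Her methods should give any high-pass cutoff, since it suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), around 2.5 mm/s for 50 Hz. If she later wants retinal measurements, she should image through the vascular band.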